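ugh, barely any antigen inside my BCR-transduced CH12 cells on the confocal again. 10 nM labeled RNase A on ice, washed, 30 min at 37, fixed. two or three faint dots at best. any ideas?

My best bet is that the antigen falls off before it gets in. Monomeric RNase A barely crosslinks the BCR, and a fast off-rate would empty the receptors during washing and warming. Try biotinylated antigen on fluorescent streptavidin at about 10 nM tetramer or, if it must be monomeric, leave 50 to 100 nM present at 37°C.

Before booking the confocal again, run flow after the cold wash and at 5, 15 and 30 minutes, with untransduced cells as background.

- If the signal starts high and drops within minutes, it's probably dissociation, and the changes above should help.
- If it starts low, stain for the transduced BCR and sort high expressers if needed. Good expression points to weak binding or label damage, so try the tetramer or relabel at about one dye per protein.
- If it fades late, suspect degradation or acid quenching. Image at 10 minutes and use Alexa Fluor 647, especially if you're using FITC.
- If it holds, suspect sample preparation or imaging. Fix in 4% PFA, skip permeabilization and take full z-stacks, since antigen can collect in just a few perinuclear vesicles.

Include labeled anti-IgM F(ab')2 at 10 µg/mL as an uptake control, remembering that it also binds CH12's endogenous IgM. If the images stay dim, quantify uptake by flow after a brief cold acid strip.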